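A plant biochemist would naturally take a 50 kDa antibody band that vanishes with reductant for the target bonded to a partner. From my reading, it can be background, probably on Rubisco, the abundant leaf protein at that position. Why reduction matters is unknown. The general point is that turning up in the right place and behaving plausibly doesn't establish identity.

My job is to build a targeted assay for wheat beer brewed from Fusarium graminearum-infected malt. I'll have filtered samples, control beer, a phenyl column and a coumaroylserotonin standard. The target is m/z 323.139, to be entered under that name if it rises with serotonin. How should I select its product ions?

The precursor mass is my band position, and rising with serotonin is my plausible behaviour. An isomer could satisfy both, leaving me with a wrong name and an assay blind to the target. The resemblance to the blot is only logical, and I can interrogate my molecule directly by breaking it.

In beer from F. culmorum-infected barley, this feature is not coumaroylserotonin: it gives cinnamoyl at 131.05, with the extra oxygen on the amine. For wheat and another fungus, that is only a suspicion. I'll fragment the beer's own peak and look for 131.049, 147.044 or 163.039, indicating cinnamoyl, coumaroyl or caffeoyl. Then I'll spike in the standard, since a separate peak with a different acyl ion would exclude it. Whichever acyl ion the sample gives, I'll optimize that transition on the extract.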